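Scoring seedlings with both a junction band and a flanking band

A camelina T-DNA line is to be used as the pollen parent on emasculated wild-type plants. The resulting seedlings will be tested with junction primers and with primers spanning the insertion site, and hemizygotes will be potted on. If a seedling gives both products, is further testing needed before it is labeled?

No further testing is needed. Two bands can mislead in a polyploid when both target copies carry the insertion and the flanking primers amplify a same-sized related locus instead. That requires a plant to inherit the insertion from both parents, as it can after selfing. These seedlings have a wild-type mother, so each received an intact allele and none can be homozygous for the insertion. Sequencing the flanking band would not change the call. Check the usual positive and no-template controls, label the two-band seedlings hemizygous, and pot them on.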